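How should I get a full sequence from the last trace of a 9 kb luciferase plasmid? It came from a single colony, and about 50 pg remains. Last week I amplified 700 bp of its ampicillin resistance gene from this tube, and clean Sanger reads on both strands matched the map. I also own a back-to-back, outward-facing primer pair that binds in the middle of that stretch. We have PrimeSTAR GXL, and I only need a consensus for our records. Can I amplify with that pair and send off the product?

Best answer: Yes, use the pair you have.

Outward-facing primers cause trouble when the sequence beneath them is unknown. The oligos replace about 50 bases of template, so a mutation there disappears from the product. In that situation you would use primers facing each other across about 130 bp, which with GXL also give a full-circle product containing internal copies of both sites. However, you have already read those bases, from the same tube, in the interior of a different amplicon. Nothing needed for your consensus is hidden.

1. Set up 10 µL reactions containing GXL buffer, 0.25 U of enzyme, 200 µM dNTPs, 0.25 µM of each primer and a few picograms of plasmid. Include a water control and save the remaining template.
2. Heat at 98°C for 30 seconds. Run 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes.
3. Look for a 9 kb band on a 0.7% agarose gel. If it is faint, adjust the template amount and lengthen the extension.
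4. Purify the band, sequence it and assemble the reads de novo.
5. Trim the oligo sequences from both ends. Close the circle with your Sanger sequence, which bridges the gap and overlaps each end by a few hundred bases.
6. Map the reads back, inspect any abrupt changes in depth away from the product ends for deletions, and compare the finished circle with your map.

Note in your records that the bases under the primers came from the Sanger reads. Those traces would miss a rare variant, but they are adequate for the consensus of a clonal plasmid.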